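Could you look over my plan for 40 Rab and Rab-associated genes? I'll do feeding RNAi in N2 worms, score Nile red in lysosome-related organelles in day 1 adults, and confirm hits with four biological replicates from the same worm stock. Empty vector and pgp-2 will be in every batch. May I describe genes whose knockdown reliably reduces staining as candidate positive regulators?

Yes, you may. Direction needs an extra check when hits come from the enhanced strain eri-1, because some of those Nile red effects reverse in wild type. You are using N2 from start to finish, so you will already have the wild-type direction.

Compare each clone with its batch's vector control at the same stage, make sure pgp-2 reduces staining, and check that the worms develop normally with undamaged intestines. Then go ahead and list the reproducibly dim hits as candidate positive regulators.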